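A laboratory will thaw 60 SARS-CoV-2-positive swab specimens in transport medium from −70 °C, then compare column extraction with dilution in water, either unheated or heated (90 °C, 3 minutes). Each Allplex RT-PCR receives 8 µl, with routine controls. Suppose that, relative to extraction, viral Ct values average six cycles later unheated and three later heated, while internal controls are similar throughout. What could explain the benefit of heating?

RT-PCR needs accessible RNA, but much of a swab's viral RNA is enclosed in virions or cells and surrounded by nucleases. Extraction releases, cleans and concentrates it, whereas dilution does little to free it.

Freezing and thawing could damage some RNA, but one thaw from −70 °C usually costs little, and all three preparations share it, so it cannot account for their differences. Similar internal controls also argue against removal of PCR inhibitors.

Heating most likely disrupts envelopes and nucleocapsids, exposing template, and may also reduce nuclease activity. Three cycles represent roughly eightfold more amplifiable RNA. The remaining gap plausibly reflects dilution and the concentration gained by extraction.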